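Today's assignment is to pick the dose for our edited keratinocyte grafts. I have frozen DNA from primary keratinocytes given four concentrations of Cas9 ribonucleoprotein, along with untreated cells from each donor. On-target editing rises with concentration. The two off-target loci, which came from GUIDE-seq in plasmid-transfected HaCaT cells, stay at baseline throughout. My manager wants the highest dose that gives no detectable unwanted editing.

First I must get predicted off-target sites sequenced in this keratinocyte DNA, alongside the two we already follow. Two flat curves would point me to the top dose, yet indels could be climbing somewhere we haven't looked. Long Cas9 exposure in HaCaT doesn't make its hit list complete. The assay can overlook occasional cuts, and a site that is quiet there may be active in primary cells.

The candidates will come from a whole-genome search for zero to three mismatches within the guide's 19 PAM-proximal positions. I'll budget for several dozen amplicons and won't prune them using HaCaT results. Each gets read deeply at all four concentrations, with the donor's untreated sample defining its noise. Small increases need to recur in independent donors, ideally patients.

Then I can choose the highest dose at which the full set remains at background. If that sacrifices too much target editing, we'll try a high-fidelity enzyme. Nobody can tell me from the sparse evidence how likely a miss is, and my recommendation will cover only these loci at our stated sensitivity.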